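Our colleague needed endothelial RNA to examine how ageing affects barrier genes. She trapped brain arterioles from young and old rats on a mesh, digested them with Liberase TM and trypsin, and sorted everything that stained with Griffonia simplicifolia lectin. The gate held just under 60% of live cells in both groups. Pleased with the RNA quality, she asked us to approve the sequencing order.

Hold the order, because this is probably smooth muscle RNA. Despite its endothelial reputation in mouse brain, the lectin can bind smooth muscle and miss endothelium in rat arterioles digested this way. Findings differ between labs, so she should check both age groups by co-staining fresh digests with lectin and anti-CD31. She should also test her RNA for Acta2 and Myh11 enrichment and endothelial marker depletion against whole cortex. If the stains separate and muscle markers dominate, she needs a new sort of CD31-positive, CD11b-negative cells.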